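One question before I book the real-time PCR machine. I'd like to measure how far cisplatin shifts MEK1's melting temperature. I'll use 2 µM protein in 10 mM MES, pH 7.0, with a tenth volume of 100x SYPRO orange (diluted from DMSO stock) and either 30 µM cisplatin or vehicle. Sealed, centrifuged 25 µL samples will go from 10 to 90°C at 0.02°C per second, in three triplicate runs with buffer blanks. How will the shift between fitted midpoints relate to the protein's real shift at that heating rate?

Since the dye is your only view of unfolding, I'd first consider whether cisplatin changes its fluorescence directly. Cisplatin is small and polar, absorbs negligibly at these wavelengths at 30 µM, and offers no hydrophobic surface to light the dye up. A uniform change in brightness would also leave the fitted midpoint where it was. To fake a shift, interference would have to vary sharply across the melting transition, which is unlikely. Including dye with and without cisplatin in your blanks will reveal any drug-dependent background.

The DMSO that comes with the dye also deserves thought, because it can coordinate platinum. Assuming the usual 5000x stock is diluted in buffer, you will have 0.2%, or about 28 mM. That is a large molar excess, but it is about 500 times more dilute than the neat solvent that inactivates cisplatin stocks, and you reach a typical kinase melting range in roughly 30 to 40 minutes. It may capture some aquated drug and reduce the extent of protein modification, but it should not make the dye misreport the melting that occurs. Make the cisplatin fresh in aqueous solution, match its vehicle, and add the dye last.

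Platinum binding is slow and effectively irreversible, so adducts will continue forming as the plate warms. That would matter if you wanted an equilibrium affinity, but it is part of the real behaviour at your chosen heating rate. At 1.2°C per minute, thermal lag in 25 µL is small and cancels between the samples.

I'd book the machine. The difference between fitted midpoints should match MEK1's real shift under these conditions in both direction and approximate size, within roughly half a degree for clean curves. Fit the rising transition, exclude the fall after the peak, and keep the pre-incubation time fixed. Report that time with the heating rate and DMSO content.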